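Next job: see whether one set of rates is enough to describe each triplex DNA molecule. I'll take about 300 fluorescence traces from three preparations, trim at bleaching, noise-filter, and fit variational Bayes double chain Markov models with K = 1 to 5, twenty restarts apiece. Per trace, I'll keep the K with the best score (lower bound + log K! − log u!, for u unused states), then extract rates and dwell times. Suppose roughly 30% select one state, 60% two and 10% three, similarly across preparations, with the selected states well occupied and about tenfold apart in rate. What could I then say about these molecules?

Let's follow one molecule as it folds and unfolds until its dye bleaches. With one set of rates, its switching odds stay constant. If its internal state changes, we see runs of fast switching and runs of slow switching, and K counts those regimes.

Could our score invent them? The added term counts equivalent relabellings of occupied states. It favours two over one by only about 0.7 log units, and three over two by 1.1. Well-occupied regimes tenfold apart should gain far more over a few dozen dwells, so only borderline traces would move.

Could the observation mislead us? Trimming removes the bleached tail, while filtering may erase very brief visits. That can bias the fastest rates, but a uniform filter is unlikely to create sustained tenfold changes within a trace. Bleaching mainly hides changes that the molecule had no time to show.

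We can therefore say that one set of rates is inadequate for about 70% of these molecules under our conditions. They switch among at least two, occasionally three, kinetic regimes, which is dynamic disorder. The other 30% need only one set while we watch and need not be a separate species. The fits do not identify the underlying structures.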